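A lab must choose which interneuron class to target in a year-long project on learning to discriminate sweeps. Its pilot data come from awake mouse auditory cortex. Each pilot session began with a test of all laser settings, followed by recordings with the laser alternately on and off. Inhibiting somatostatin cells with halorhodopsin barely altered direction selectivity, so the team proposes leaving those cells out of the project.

**1. Does the pilot support that decision?**

No. The opening test included strong light, and excessive loss of inhibition can erase sound responses and leave cortex permanently bursty. Both alternating conditions would then reflect a disturbed network, potentially concealing the cells' normal role. With no earlier recording, the question stays open.

**2. What should the team do before choosing?**

It should record spontaneous and evoked activity in mice that have never been illuminated. Next, it should raise brief pulses from dim, without sound, and settle on the first level that clearly increases firing. The working target for 100 × (on − off)/off is 25–100%, matched across interneuron classes. Selectivity should be remeasured at that level, bearing in mind that partial suppression can miss a contribution.

**3. Does bright light always spoil a recording?**

No. Outcomes vary among labs, the lasting change is one group's unquantified observation, and intense light need not silence strongly. The team must check for itself by comparing laser-off rates, burstiness, and sound responses before calibration, afterward, and at the end. A null accompanied by a persistent shift should not guide the project.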